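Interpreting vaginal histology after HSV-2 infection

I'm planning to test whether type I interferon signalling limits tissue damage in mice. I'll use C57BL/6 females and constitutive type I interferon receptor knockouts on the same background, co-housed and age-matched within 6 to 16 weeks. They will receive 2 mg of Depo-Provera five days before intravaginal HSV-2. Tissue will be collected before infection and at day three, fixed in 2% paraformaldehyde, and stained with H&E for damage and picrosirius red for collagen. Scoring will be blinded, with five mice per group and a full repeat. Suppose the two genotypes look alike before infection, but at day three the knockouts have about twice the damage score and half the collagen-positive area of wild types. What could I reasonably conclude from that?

Let's draw four boxes, with two genotypes before and after infection. We have matching tissue at baseline and a gap at day three, with age, housing and hormone treatment matched.

Could lifelong receptor loss have built a more fragile tissue or a different immune system? These mice do lack tonic interferon signalling, and H&E won't reveal every immune difference. But to explain our result, a hidden developmental defect would have to leave structure and collagen normal, then double the damage within three days. The knockouts develop largely normally, and day three falls when type I interferon is an important defence against HSV-2. Missing signalling is much the likelier explanation. We would only need receptor-blocking antibody in wild types to pin down exactly when it acts.

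Next, let's look at the collagen. Swelling can spread the same fibres over more tissue, reducing the positive fraction. Halving it that way alone would take roughly a doubling of area, so oedema might contribute, and we can check stromal thickness on the same sections. Either way we have disturbed tissue, although staining alone doesn't prove collagen breakdown.

So we can reasonably conclude that type I interferon receptor signalling limits early vaginal damage and helps preserve collagen-positive area during HSV-2 infection in these progestin-treated mice. That answers the question we set. The protection could come from restricting virus, restraining inflammation or both, and we would add viral titres and immune-cell measurements if we wanted to distinguish those routes.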